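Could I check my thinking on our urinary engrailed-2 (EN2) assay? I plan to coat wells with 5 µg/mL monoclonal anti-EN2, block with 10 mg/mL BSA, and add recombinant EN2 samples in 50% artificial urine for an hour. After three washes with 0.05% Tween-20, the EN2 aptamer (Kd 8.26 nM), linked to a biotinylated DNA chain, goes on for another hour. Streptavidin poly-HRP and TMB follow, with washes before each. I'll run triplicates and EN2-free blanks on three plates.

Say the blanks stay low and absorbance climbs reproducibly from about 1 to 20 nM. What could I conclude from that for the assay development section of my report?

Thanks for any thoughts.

I'll start with what separates the sample wells from the blanks. Provided both contain 50% artificial urine, they share the antibody, BSA, detector and washes, so sticking of DNA or poly-HRP to the surface should cancel. The protein's storage buffer is one possible mismatch, since it increases with dose. To create the curve, though, it would have to leave something that survives washing and retains the detector. That seems unlikely after dilution of a stock to nanomolar levels.

Next I wonder about EN2 itself. It is a homeodomain protein, so it could bind the attached DNA chain as well as the aptamer, and an EN2-free blank would not reveal that. To dominate, this binding would have to rival an 8 nM aptamer through repeated washes. That is less likely for generic DNA, though more plausible if the chain contains TAATTA-like sites. Even then, the signal would still report captured EN2. A scrambled aptamer on the same chain would matter if I wanted to attribute all the binding to the aptamer, but the detection result doesn't depend on it.

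The response range also looks sensible for a capture antibody paired with a detector of this affinity, although I wouldn't expect the midpoint to equal the Kd, because capture capacity and amplification shape the curve too.

So I would conclude that the antibody and aptamer conjugate work as a sandwich assay, giving reproducible, concentration-dependent detection of recombinant EN2 from about 1 to 20 nM in 50% artificial urine, with low background. That is a sound result for your development section. I would give the fitted curve and the variation within and between plates, state whether concentrations are before or after dilution, and calculate any detection limit from the blank scatter. Recovery and selectivity in real urine belong to the next stage of validation.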